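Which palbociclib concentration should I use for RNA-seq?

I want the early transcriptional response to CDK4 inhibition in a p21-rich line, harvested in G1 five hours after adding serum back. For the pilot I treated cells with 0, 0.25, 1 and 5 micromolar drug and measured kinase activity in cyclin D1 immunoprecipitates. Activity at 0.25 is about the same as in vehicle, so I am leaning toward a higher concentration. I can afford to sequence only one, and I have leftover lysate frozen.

Thaw that lysate and blot for pRb phospho-T826 and total pRb. Plot their ratio against concentration, and sequence the lowest dose that brings it to its lower plateau. That may well be 0.25 micromolar. Going higher on the strength of your pilot risks filling the gene list with off-target responses.

A cyclin D1 pull-down can look untouched when the drug is working. The inhibitor should wash off during preparation, and the recovered CDK4 retains its activating T172 phosphorylation. What loses phosphorylation and activity is the p21-associated pool. You might expect the two to agree, since they largely overlap before treatment, but the drug appears to leave the active enzyme without p21.

For supporting evidence, precipitate p21 and cyclin D1 side by side. Record how much CDK4 each recovers, its activity per unit of CDK4, and its phosphorylated fraction on two-dimensional gels. Don't choose the dose from the p21 result either, because CDK2 and CDK7 inhibition lower it too.

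This divergence is documented only qualitatively in one cell line, and the paired pull-downs will show whether yours shares it.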